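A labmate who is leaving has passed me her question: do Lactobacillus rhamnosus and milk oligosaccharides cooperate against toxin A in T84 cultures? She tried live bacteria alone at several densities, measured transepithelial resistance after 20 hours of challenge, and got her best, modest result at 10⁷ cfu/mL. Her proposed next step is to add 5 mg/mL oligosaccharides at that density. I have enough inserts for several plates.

Her best dose for bacteria alone could be a hundred times too high for the pair. Oligosaccharides let a small inoculum grow dense overnight, which may partly explain why synergy can peak near 10⁵ cfu/mL and fade out above 10⁷.

So I'll make 10⁵ my anchor and cover 10³ to 10⁸ in tenfold dilutions, each with and without sugars. I'll wash off the MRS broth, which is protective itself, and put treatments straight onto the cells two hours ahead of toxin. The toxin should leave about a fifth of starting resistance, and sugars alone should protect less than 10%.

Taking R as final over initial resistance, I'll calculate protection as 100 × (R_test − R_toxin)/(R_reference − R_toxin), using 20% MRS plus toxin as reference. I want the density where the pair most outperforms the sum of its parts.

I can't shortcut this with toxin-free wells, where an overdose can pass unnoticed. I also won't reject or buffer cultures at pH 5, which is compatible with protection. The evidence behind my anchor is slim, so I'll repeat the winning dose another day.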